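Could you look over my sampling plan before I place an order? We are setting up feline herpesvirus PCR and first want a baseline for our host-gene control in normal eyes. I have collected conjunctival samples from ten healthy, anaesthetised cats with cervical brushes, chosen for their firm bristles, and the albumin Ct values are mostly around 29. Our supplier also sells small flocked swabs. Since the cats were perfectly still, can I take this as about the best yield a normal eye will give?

Calling that the best yield would blame the eye for what may be the brush's limitation. A small, soft flocked swab can recover around fivefold more host DNA from healthy cats, anaesthesia notwithstanding. Firm bristles loosen cells, but contact, retention and release also determine what reaches the PCR.

Make the swab your starting choice. Few models have been tested, so check yours before ordering: swab one randomly chosen eye, brush the other and process both alike. A mean within-cat advantage of two to three cycles means about four to eight times more DNA.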